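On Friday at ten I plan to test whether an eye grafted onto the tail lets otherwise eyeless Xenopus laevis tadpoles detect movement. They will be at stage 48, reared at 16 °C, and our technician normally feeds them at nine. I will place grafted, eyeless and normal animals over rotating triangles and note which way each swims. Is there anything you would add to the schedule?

Take the food away from all three groups at ten on Thursday, and ask your technician to hold Friday's meal until you finish. Experience with this test is that tadpoles with full stomachs often swim too little to show a direction, so a working graft could go unnoticed. Whether fullness itself is to blame is unproven, but 24 hours without food works under your conditions. The fast is only for pattern following, and any later color-avoidance training needs food before and during it. Put a "do not feed" sign on the tanks on Thursday morning.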